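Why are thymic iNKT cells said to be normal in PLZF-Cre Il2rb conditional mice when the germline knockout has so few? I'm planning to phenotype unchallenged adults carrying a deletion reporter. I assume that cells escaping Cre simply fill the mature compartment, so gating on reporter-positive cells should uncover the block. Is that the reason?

Escape can't be the whole reason, because deleted and undeleted cells have the same stage distribution. Deletion comes late and stays incomplete, and deleted mature cells still carry some CD122. That timing and leftover receptor probably explain the normal populations, though this is unproven, and the germline defect may partly involve other cells. Stain CD122 across stages 0 to 3, comparing reporter-positive cells with stage-matched Cre-negative controls after background subtraction. Wherever receptor remains, interpret your reporter-positive gate as a partial loss of function.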